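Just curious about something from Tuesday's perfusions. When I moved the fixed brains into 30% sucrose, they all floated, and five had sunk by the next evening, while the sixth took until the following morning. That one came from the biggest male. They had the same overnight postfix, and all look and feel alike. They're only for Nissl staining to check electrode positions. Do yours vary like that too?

That much variation is normal. Brains commonly take one to three days to sink in 30% sucrose, depending on size, and a slightly larger one or a little trapped air can easily add a night. Sinking shows that enough sucrose has soaked in, so all six are ready to freeze and section for your Nissl check.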